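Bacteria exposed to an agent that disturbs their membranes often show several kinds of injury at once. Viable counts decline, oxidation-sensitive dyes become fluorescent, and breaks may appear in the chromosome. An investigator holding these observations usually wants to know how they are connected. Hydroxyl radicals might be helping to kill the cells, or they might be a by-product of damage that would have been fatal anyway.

Separating these possibilities requires removing the radicals and verifying their removal. The iron chelator 2,2′-dipyridyl is commonly used because ferrous iron generates hydroxyl radicals from peroxide. However, a concentration that leaves untreated bacteria viable can intensify the radical signal, DNA damage and killing caused by a membrane-active agent. Neither a chelator-only control nor protection against a different stress excludes this interaction.

Prepare at least three independent cultures. Expose portions of each to solvent or agent, in combination with 0, 250 and 500 µM dipyridyl. In every condition, count colony-forming units (CFU) and measure hydroxyphenyl fluorescein (HPF) fluorescence by flow cytometry against a dye-free sample. For each chelator concentration, calculate:

Log reduction = log10(CFU without agent / CFU with agent).

Interpretation rests on the signal in cells receiving both substances. A fall in both signal and killing suggests a radical contribution. A baseline signal with continued killing suggests that radicals are not required. A sustained or higher signal makes the test inconclusive, and greater killing reveals an interaction with the chelator. Unchanged survival without verified suppression should be reported as unresolved, since harm could in principle have cancelled protection.

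Next, even if dipyridyl protected, compare killing and HPF in aerobic and anaerobic cultures without it. Grow the anaerobic starters without oxygen, purge their medium, and confirm that an obligate aerobe cannot grow under those conditions. Most of the fluorescence can disappear while lethality remains. Undiminished killing establishes that reactive oxygen is unnecessary, although it may still contribute in air.

Evidence for the adverse interaction is narrow, and dipyridyl does protect against some membrane-active agents, so investigators should check each pairing of compound and strain. HPF is also imperfectly specific. The conventional interpretation holds when chelation demonstrably lowers the signal and the anaerobic comparison agrees.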